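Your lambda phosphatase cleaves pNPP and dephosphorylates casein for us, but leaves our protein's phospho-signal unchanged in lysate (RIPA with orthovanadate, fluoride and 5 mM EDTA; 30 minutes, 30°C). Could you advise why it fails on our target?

The lysis buffer is the most likely cause. Lambda phosphatase needs manganese, which 5 mM EDTA chelates, and both orthovanadate and fluoride inhibit it. Your pNPP and casein results show that the enzyme itself is active.

- Prepare fresh lysate on ice in 50 mM HEPES pH 7.5, 100 mM NaCl and 0.5 to 1% NP-40 with EDTA-free protease inhibitors, omitting phosphatase inhibitors.
- Treat 20 to 50 µg of protein in 50 µl with about 400 units of enzyme, 1 mM MnCl2 and 2 mM DTT for 30 to 60 minutes at 30°C.
- Include a sample boiled immediately, one incubated without enzyme, and one with enzyme plus inhibitors. These distinguish lambda activity from endogenous phosphatases and degradation.

To use your existing lysate, immunoprecipitate the target, wash three times without inhibitors or EDTA, and treat it on the beads. Desalting is an alternative if you lack a suitable antibody. Extra manganese alone will leave the other inhibitors in place.

Blot for total target and another phosphoprotein, such as phospho-ERK. If that control disappears but your signal persists, the site may be shielded. Heat the lysate in 1% SDS, dilute at least tenfold into reaction buffer containing 1% NP-40, and treat again. If the signal still survives while the control clears, check the antibody's phospho-specificity with a site mutant or peptide competition.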